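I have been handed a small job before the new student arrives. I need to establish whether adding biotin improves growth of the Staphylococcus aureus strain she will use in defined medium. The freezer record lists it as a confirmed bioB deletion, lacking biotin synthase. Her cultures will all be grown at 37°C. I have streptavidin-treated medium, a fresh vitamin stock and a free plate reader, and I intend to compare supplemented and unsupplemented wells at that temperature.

Is there any reason to move away from 37°C? There would be if this strain made its own biotin. In that case, the benefit of a supplement can vanish at the optimum and emerge at 30°C. Labs disagree about that pattern, so I would check it by comparing temperatures.

This strain lacks biotin synthase, however. It cannot complete the pathway, so it needs an outside supply at the optimum too. The ordinary comparison at 37°C will answer the question.

I will wash an overnight culture, dilute it to OD600 0.0001 and grow it with either no biotin or 4 nM, reading every 15 minutes with shaking. I expect sustained growth only in the supplemented wells. For those, I will fit ln(blank-corrected OD) against time over the exponential phase and report ln2/slope, together with the medium and temperature. Flat curves will be recorded as no growth.

If the unsupplemented wells grow substantially, I will look for carryover, trace biotin or contamination. The reader stays at 37°C.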